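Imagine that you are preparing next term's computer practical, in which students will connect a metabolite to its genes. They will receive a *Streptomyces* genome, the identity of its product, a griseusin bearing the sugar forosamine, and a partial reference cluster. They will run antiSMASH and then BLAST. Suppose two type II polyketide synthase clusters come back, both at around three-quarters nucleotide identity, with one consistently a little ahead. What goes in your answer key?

Two moderate matches to a partial reference should catch your eye. A near-identical match across a complete, experimentally verified cluster would be strong evidence. What you have here is a shortlist.

In *Streptomyces* sp. CA-256286, the griseusin producer is the weaker match on every reference gene. Only its competitor has the cluster for auricin, a close structural relative, among its top database hits. So two persuasive clues can agree and both be wrong. Why? Perhaps conserved core genes tell us more about ancestry than about final structure, or perhaps the reference is misassigned. Results aren't the same in every lab, so your students must check the answer for their own strain.

Here is what I would have them try. First, take the characterized forosamine enzymes of the spinosyn pathway, SpnO, SpnN, SpnQ, SpnR and SpnS, and search the whole genome with tblastn. Second, map the best hits. Do they group with a complete minimal PKS, meaning a ketosynthase, a chain length factor and an acyl carrier protein? Third, if only one candidate has all that, propose that it makes the whole molecule.

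Somebody will offer a compromise in which the better match builds the backbone and the other adds the sugar. In the strain I named, that is wrong too, because the weaker match makes the backbone. Somebody else may chase an N-acetylcysteine adduct. Have them set it aside, since it likely comes from general detoxification by mycothiol, whose genes can lie even within the competing cluster.

Fourth, have them plan RT-qPCR of both ketosynthases in matched producing and nonproducing cultures. A cluster that alone rises with the product is the likely source. Fifth, ask for a confirmation, such as inactivating its ketosynthase or chain length factor, then looking under producing conditions for product loss and restoration by complementation.

Give full marks for provisionally choosing the cluster with both backbone and sugar genes, whatever its rank, and saying how to test it.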